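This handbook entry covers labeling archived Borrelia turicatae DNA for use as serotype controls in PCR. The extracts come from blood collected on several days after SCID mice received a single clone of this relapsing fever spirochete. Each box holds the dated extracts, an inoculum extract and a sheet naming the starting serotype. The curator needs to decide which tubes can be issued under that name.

1. Treat late extracts as possible mixtures. Like B. hermsii, this species switches its surface protein spontaneously. An antibody-deficient host lets the founder persist alongside variants, so the starting serotype is not a sufficient label.
2. Begin with the earliest extracts that contain enough DNA, because variants have had less time to accumulate. For B. hermsii, expect most day-10 SCID cultures to be mixed, while support for undetectable switching on day 3 comes from immunocompetent mice. That evidence is slim and may not transfer, so establish the timing from your own dated series.
3. Amplify the expression locus from each tube, and run cut and uncut products beside the inoculum. Additional bands after complete digestion suggest a second population.
4. Examine the sequencing traces for overlapping peaks, since a founder match can conceal variants. Clone or deep sequence uncertain products. Five clones are too few, as they miss a 20 percent variant about a third of the time.
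5. Issue only tubes that meet the recipient's purity requirement as serotype controls. The others can serve in assays that do not distinguish serotypes.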